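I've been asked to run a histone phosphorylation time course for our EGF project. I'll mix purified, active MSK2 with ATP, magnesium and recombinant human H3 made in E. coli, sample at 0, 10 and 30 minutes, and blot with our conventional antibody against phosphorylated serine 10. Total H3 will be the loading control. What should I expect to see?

I'll be judging an amount by binding at a single spot, and that undercounts whenever something next to the spot interferes. For many H3S10ph antibodies, dimethylation of lysine 9 does just that. In starved fibroblasts, EGF-induced phosphate can land on those very tails and be missed. Reports differ between labs, so with cell lysates I'd check by running a peptide-validated H3K9me2S10ph antibody alongside ours.

But that requires methyl groups to be there. E. coli doesn't methylate H3 at lysine 9, and my reaction contains neither a methyltransferase nor a methyl donor. Every serine 10 that gets phosphorylated will have an unmethylated neighbour.

So I expect a blank at time zero, then a band that strengthens and perhaps levels off. I'll use the conventional antibody, stay within its linear range, and divide by total H3.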